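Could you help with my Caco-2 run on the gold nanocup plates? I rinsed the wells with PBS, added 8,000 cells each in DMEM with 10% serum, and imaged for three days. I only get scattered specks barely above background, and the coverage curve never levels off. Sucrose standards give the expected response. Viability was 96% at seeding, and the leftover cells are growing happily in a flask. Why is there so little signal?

My best bet is poor attachment to the uncoated gold, compounded by light seeding. The sensor only sees about 100 to 200 nm above the surface, so rounded cells appear as faint specks. Your sucrose and flask results largely clear the optics and the cell stock.

Check a well under an ordinary microscope before and after a gentle rinse, using calcein AM if the gold makes viewing difficult.

1. Round cells that wash away indicate poor attachment. Try a thin coat of polyethyleneimine (PEI), whose positive charge draws cells close to the gold. Add 50 µl of sterile 100 µg/ml PEI per well for two hours at 37 °C, then wash twice with sterile water, since free PEI is toxic.
2. Sparse, well-spread islands mean too few cells. Caco-2 can take well over three days to reach confluence from 8,000, so start at 20,000 per well, assuming a 96-well plate, and try 30,000 if needed.
3. A good monolayer with little signal points to the imaging settings. Check the focus, wavelength and threshold, and take the background in medium after coating.

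PEI's advantage varies between labs, so compare coated and uncoated wells at 8,000 and 20,000 cells, with matching plastic wells and coated, cell-free blanks. Let the plate sit for 20 minutes before incubating, for even settling. Look for spreading by the next morning and a plateau around day three, confirming coverage with crystal violet.

If PEI doesn't help, or you're studying matrix adhesion, try collagen I (50 µg/ml for an hour at 37 °C, then a PBS rinse) or fibronectin at 10 to 20 µg/ml. Keep the coating thin, since a gel would hold cells beyond the sensing range.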